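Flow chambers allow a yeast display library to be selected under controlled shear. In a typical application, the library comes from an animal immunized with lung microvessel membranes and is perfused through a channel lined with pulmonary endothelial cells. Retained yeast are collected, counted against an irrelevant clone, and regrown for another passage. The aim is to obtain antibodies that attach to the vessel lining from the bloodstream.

Retention alone does not establish surface binding. Microvessel membranes can elicit more antibodies against extracellular matrix than against cells, and matrix exposed in the channel captures those clones while the irrelevant control washes away. Collagen presents too few matrix antigens to remove most of them.

Grow the same endothelium in a second channel, decellularize it without enzymes, and confirm that matrix remains. From the first passage onward, send yeast through this channel before the live one. For each channel, divide yeast recovered by yeast applied. Continue until cell recovery far exceeds both matrix recovery and control recovery.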